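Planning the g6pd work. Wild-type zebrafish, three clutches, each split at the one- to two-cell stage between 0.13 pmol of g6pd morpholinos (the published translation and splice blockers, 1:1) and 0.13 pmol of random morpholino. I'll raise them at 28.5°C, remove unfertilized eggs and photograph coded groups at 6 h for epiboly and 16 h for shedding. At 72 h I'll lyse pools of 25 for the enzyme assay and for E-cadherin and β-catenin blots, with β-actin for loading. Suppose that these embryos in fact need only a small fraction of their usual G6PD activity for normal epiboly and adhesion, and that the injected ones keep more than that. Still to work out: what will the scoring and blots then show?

If the remaining G6PD is enough, the morphants should look like their control siblings and give matching blots.

Could the morpholinos cause defects anyway, through toxicity or binding other transcripts? The random oligo covers injection and general chemistry, though not sequence-specific effects. But 0.13 pmol at roughly 8,400 g/mol is only about 1.1 ng in total, or 0.55 ng of each blocker. That is a low dose, and nonspecific trouble mostly appears at several nanograms and above. The usual artefact is also p53-driven neural cell death, whereas here an unintended effect would have to stall epiboly, loosen cells or deplete these particular adhesion proteins. That is unlikely at this dose.

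I therefore expect both groups to be at shield stage, about 50% epiboly, at 6 h, with little or no shedding at 16 h and similar occasional injection casualties. At 72 h, G6PD activity should be lower in the morphants to the extent that knockdown persists, while E-cadherin and β-catenin, normalised to β-actin, should match controls in all three clutches.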